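Read hastily, a heap of 21–23-nucleotide viral RNAs in LCMV-infected tissue means plenty of small interfering RNA. But my reading says that other fragments, probably from messenger RNA ends, reach into that range. They have to be recognised by an extra base and counted separately.

Certain divalent lanthanide complexes invite the opposite disappointment: they look oxidized when intact, since both states have nearly the same X-ray peak. A known oxidized sample helps reveal the distinguishing shoulder. Neither length nor energy alone establishes identity.

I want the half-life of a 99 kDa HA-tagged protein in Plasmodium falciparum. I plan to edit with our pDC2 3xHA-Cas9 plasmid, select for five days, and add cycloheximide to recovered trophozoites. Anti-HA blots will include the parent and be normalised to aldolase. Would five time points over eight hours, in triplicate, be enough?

My curve would assume that one position means one molecule. If two coincide, I get their combined behaviour, however many replicates I run. My band is like the RNA window, with Cas9 a possible source of extra fragments. A longer-lived contaminant would stretch the apparent half-life, and a shorter-lived one would shrink it. Like the spectroscopists, I need the rival species on its own.

Identity therefore comes before scheduling. HA-tagged Cas9 can linger after short selection, appearing near 168 kDa and as a presumed fragment near 95 kDa, and the parent reveals neither. I'll first run a long gel of stage-matched parent, edited line and a control whose sole HA protein is that Cas9, visibly present at 168 kDa. If I resolve a band absent from both controls, I'll pilot the five time points on it alone. Otherwise I'll get a verified Cas9-free clone first.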